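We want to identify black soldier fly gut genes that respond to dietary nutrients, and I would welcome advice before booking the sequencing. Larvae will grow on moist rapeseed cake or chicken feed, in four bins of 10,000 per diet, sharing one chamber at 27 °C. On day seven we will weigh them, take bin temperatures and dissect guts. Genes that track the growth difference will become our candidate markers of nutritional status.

Your markers could reflect thermal history as well as nutrients. Rapeseed cake warms well before chicken feed, and bulk feeds can show core gaps above 20 °C on day three that vanish by dissection day. Take core, edge and chamber readings daily, starting at setup. Even if growth tracks temperature, that will not show that heat caused the difference. Where the diets' profiles diverge beyond bin-to-bin variation, attribute growth and expression to the diet plus the conditions it creates, and hold off calling those genes nutritional markers.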